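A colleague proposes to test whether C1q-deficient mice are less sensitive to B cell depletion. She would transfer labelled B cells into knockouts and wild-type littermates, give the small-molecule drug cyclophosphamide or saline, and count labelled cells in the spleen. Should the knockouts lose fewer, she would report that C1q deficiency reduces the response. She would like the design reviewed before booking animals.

Depletion counts reflect everything the agent needs from its host. Staphylococcal protein A needs circulating IgG, and its weak effect in C1q-deficient mice rises to normal when human polyclonal IgG is supplied. With that agent, the genotypes' antibodies must be compared before C1q gets the credit.

Her agent is cyclophosphamide, whose metabolites damage DNA without engaging host antibodies, so the ordinary knockout comparison is appropriate. She should calculate 1 − (treated recovery / mean saline recovery) within each genotype and compare the values. I recommend booking the animals as planned.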